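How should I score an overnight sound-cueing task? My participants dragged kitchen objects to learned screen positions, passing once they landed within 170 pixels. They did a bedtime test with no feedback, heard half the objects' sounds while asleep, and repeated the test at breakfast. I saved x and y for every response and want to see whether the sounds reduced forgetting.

Measure how far each object moved between bedtime and breakfast, sqrt((x2 − x1)² + (y2 − y1)²), and report accuracy alongside it. Your loose criterion lets people keep slightly wrong positions, which the sounds presumably reactivate. Subtracting bedtime error won't capture this, because a response can circle the target without its error changing.

Remove bedtime guesses first. With conditions pooled, check that most people's breakfast responses lie nearer their bedtime responses than the targets, and otherwise stick with accuracy. Then test each person's uncued-minus-cued movement against zero across the group. Any gain in power is still tentative.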